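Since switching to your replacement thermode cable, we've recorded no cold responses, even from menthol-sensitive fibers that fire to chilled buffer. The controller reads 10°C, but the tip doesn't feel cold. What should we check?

The tip is probably not cooling, and the replacement cable is the main suspect. Your fibers respond to chilled buffer, so the preparation is working. Take the thermode off the tissue and switch it off, because a false reading can make the controller heat it.

Let the tip reach room temperature, then read the display with the output disabled, making sure it shows measured temperature rather than the setpoint.

- If it still reads near 10°C, the sensor connection is probably wrong. With the power off, reseat the connectors and compare the pinout with the original cable, then check the sensor type setting.
- If it reads correctly, attach an independent thermocouple to the tip and briefly command cooling. Warming suggests reversed Peltier leads, so stop immediately. No change suggests an open power lead, which a continuity test on the unplugged cable will reveal.
- If it cools briefly and then warms, check whether the heat sink's fan or coolant supply was disturbed.

Refitting the old cable, if it still works, is the quickest confirmation. If the new one is faulty or mismatched, send us the controller and thermode models and your readings so we can identify the correct replacement. Meanwhile, use chilled buffer with a thermocouple at the skin, and treat thermode trials since the swap as invalid.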